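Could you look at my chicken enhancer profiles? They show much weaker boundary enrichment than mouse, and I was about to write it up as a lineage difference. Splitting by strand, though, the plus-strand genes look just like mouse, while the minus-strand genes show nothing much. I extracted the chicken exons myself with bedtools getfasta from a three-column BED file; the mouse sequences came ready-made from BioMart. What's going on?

Your minus-strand exons almost certainly weren't reverse complemented. A three-column BED has no strand information, so getfasta returns the reference plus strand for everything, whereas BioMart supplies sequences in transcript orientation. About half your chicken exons were therefore scanned as antisense, where purine-rich enhancers read as pyrimidine-rich sequence and the two exon ends are swapped. That dilutes the pooled enrichment.

Rebuild the BED from the annotation with six columns (chromosome, start, end, name, a placeholder score and strand), then rerun bedtools getfasta with -s. You need both changes, and strand must be in column six. If you're converting from GTF or GFF, subtract one from the start and leave the end alone. Remove any downstream step that flips minus-strand coordinates, or you'll swap the ends again.

To confirm, extend the internal exons by two bases on each side and extract those. Nearly all should begin with AG and end with GT on both strands, whereas your current method will give AC and CT for minus-strand genes. Comparing a few with their chicken BioMart sequences will catch any remaining offset.

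Hold off on the lineage difference, since the plus-strand result suggests chicken will look like mouse once this is fixed. Rerun anything else built from that FASTA, and put both species through the same extraction and filters for the final comparison.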